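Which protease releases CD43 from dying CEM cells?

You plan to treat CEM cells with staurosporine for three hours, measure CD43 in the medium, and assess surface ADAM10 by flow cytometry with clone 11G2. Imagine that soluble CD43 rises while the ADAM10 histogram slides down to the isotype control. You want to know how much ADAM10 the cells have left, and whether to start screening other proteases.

The customary reading is that ADAM10 has gone and another enzyme must be cutting CD43, but this mistakes antibody binding for abundance. Apoptotic CEM cells become almost uniformly 11G2-negative under this treatment while ADAM10-dependent shedding increases. The epitope may be hidden, or the enzyme may act early and then leave the surface. Adding GM6001 or marimastat will not rescue the stain, because metalloprotease cleavage of ADAM10 is not responsible.

1. Measure CD43 release with and without GI254023X. The portion blocked by this inhibitor reports ADAM10 activity. Abundance requires the separate measurements below.

2. Exclude cells that take up viability dye, then separate apoptotic cells from healthy ones negative for both annexin V and active caspase-3. The dye alone leaves early apoptotic cells in your live gate.

3. Obtain a reading that does not use the 11G2 epitope, which is the step that matters most. Select a knockout-validated antibody directed at an extracellular region other than the disintegrin domain. Apply it and 11G2 to matched aliquots of intact cells before fixing or permeabilizing anything.

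4. Work out the retained fraction for each antibody as (apoptotic signal − apoptotic background) / (live signal − live background), measuring background separately in each population.

5. If the fraction is low for 11G2 only, take that as support for masking. No substitute has been established for apoptotic cells, so the second antibody is the one to try first.

6. If both fractions are low, suspect true depletion and confirm it, since two epitopes can be obscured together. Try sorting intact annexin V-positive and annexin V-negative cells, surface-biotinylating equal numbers on ice, capturing with streptavidin and immunoblotting for mature ADAM10. Report depletion if the apoptotic cells yield less, and report retained surface protein with lost staining if they yield the same amount.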